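Anyone mapping chromosome contacts would assume that a tissue slice floating in enzyme gets digested. But MboI cuts DNA poorly in thick, fixed sections, possibly because it struggles through the crosslinked mesh. You need slices about 10 µm thick.

Spectroscopists make a similar bet when they soak fungus in a radical to strengthen its wall's magnetic resonance signals. Soaking can achieve nothing where grinding succeeds, probably because grinding brings radical and polymer together. Both have taken immersion as proof of access.

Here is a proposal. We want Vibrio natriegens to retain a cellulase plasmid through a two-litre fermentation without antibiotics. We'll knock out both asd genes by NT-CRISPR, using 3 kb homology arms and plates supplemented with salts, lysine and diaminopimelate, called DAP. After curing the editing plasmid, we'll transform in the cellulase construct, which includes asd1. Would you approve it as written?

Look at the interval when the cells depend entirely on their surroundings for a building material. However generous the bath, only what penetrates can be used. As MboI must reach DNA, and the radical must reach polymer, DAP must reach the cytoplasmic enzymes that assemble wall precursors. Otherwise, every successful edit is lethal, and the editing looks broken.

In the V. natriegens background examined, DAP supplements apparently cannot replace synthesis. Poor import is the suspected reason. Slicing and grinding are unavailable when the sample must grow, so keep a working gene inside throughout. Before the last deletion, install constitutive asd1 on a compatible plasmid without the guide target or arms. Remove asd2 last, selecting for both plasmids, which should let mutants survive. Sequence the deletions, and only then cure the editing plasmid and withdraw antibiotics.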